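A fluorescent reporter for the protein αSMA is meant to pick out activated fibroblasts from an injured mouse heart. Soon after a heart attack, however, it misses most of them, probably because it lags behind the protein. The supposedly negative fraction then holds many activated cells.

Reporters also mark human neural progenitors grafted into mouse brain. Some cells go dark as they become neurons, so recording only from glowing ones overlooks part of the graft and possibly understates its maturity. In both cases, a transgene covers only part of a population whose cells are changing state.

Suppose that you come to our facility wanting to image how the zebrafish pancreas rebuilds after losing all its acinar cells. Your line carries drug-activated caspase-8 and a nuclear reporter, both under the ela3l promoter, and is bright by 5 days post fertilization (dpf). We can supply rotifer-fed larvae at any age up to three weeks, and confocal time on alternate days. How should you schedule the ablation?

Your killing also depends on a transgene in changing cells. As in the heart, the newest cells probably have yet to switch it on. Here, though, an overlooked cell survives and divides, so an extra stain cannot repair the experiment. Treatment at 5–7 dpf leaves about 6% of the tissue, whose early regrowth can conceal new formation from progenitors.

We advise waiting for developmental proliferation to subside, regardless of brightness. Add 5 µM AP20187 at 7 dpf and wash it out at 9 dpf. Image 0, 2, 4, 6 and 8 days later beside age-matched controls, judging completeness from nuclei at days 2–4. Expect virtually total loss, then a pause of about four days before recovery, apparently from ela3l-negative progenitors.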